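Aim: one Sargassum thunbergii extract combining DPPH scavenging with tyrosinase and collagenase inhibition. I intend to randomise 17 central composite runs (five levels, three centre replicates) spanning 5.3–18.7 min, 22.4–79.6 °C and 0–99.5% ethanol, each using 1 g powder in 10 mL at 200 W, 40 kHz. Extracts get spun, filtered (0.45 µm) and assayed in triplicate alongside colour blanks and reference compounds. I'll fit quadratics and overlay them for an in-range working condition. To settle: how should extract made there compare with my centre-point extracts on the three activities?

If the chosen extract disappointed despite good blanks and reference compounds, the first suspect would be the fitted surface, which neither control tests. A quadratic could smooth over a sharp fall in extraction near pure ethanol and misplace the peak. However, 17 runs support ten coefficients with five degrees of freedom for lack of fit and two for pure error. Extraction usually varies smoothly, with a broad optimum in aqueous ethanol, so an in-range choice would have to be badly misplaced to lose much activity. Slight overprediction is more likely.

Colour blanks would also miss enzyme inhibition by carried-over ethanol. This would have to rival the differences between extracts to redirect the optimum. Assay dilution reduces it, and the working condition will probably contain roughly as much ethanol as the centre, so it should largely cancel in this comparison.

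The optimised extract should therefore match or modestly exceed the centre-point extracts (12 min, 51 °C, about 50% ethanol) in DPPH scavenging, tyrosinase inhibition and collagenase inhibition, landing near the predictions. Phenolics plausibly contribute to all three, making severe trade-offs unlikely, although an activity already near its plateau may show no gain. A fresh extract at the chosen condition will establish the margin.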